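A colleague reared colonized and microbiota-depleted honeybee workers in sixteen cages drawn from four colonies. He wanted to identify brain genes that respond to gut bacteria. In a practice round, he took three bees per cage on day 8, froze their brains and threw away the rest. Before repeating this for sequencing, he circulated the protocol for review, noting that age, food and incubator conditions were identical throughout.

The protocol discards the tissues needed to interpret the brains. By day 8, caged workers have diverged into nurse-like and forager-like states. One cage may have no forager-like bees while another has over half. Because state can be associated with around tenfold more brain genes than colonization, chance imbalance could create or bury his result. He should classify individuals before choosing any for sequencing.

1. Collect surplus bees at random from every cage. Add references from the source colonies: nurses with pollen-filled guts and returning pollen foragers.
2. Weigh each body and gut. While removing the brain, score the hypopharyngeal glands blind, from 1 (degenerated) to 5 (fully developed).
3. Freeze each gutted thorax and abdomen at −80°C, neither washed nor homogenized, labeled to match its brain.
4. Extract in hexane for ten minutes, concentrate to about 100 µL, and run gas chromatography–mass spectrometry with treatments balanced across runs.
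5. Remove failed extractions, non-hydrocarbons, compounds always below 0.1%, and those present in under half the samples of every treatment. Divide each peak area by total hydrocarbon area.
6. Cluster with Euclidean distances and Ward's criterion, naming clusters after the references they contain.
7. Inspect separation in a Bray–Curtis ordination. Verify that forager-like bees average lower weights and gland scores, and retain an intermediate class if one appears.
8. Tabulate states by cage and treatment. Using all randomly collected caged bees, test whether colonization changes state in a binomial mixed model, with cage nested in colony as random effects.
9. Follow a preset selection rule: balance states across treatments, or use only the commoner state if the other is scarce. If colonization changes state, matching would remove part of its effect, so select randomly and present adjusted and unadjusted analyses.
10. Fit expression ~ treatment + state + batch with the same random effects. Check for excess overlap between treatment genes and state genes with a hypergeometric test.

The gain from matching or adjusting is inferred rather than directly tested. Fitting the model with and without state will show how much his conclusions depend on adjustment.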